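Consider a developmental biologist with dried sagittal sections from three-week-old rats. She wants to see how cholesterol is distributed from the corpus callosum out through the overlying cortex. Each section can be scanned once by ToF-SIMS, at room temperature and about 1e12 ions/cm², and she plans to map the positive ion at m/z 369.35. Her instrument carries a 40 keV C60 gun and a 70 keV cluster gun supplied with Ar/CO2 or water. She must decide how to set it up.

The region hardest to detect should govern her choice, and here that is the cortex. She should begin with water clusters, which show cholesterol clearly in grey as well as white matter.

Ar/CO2 looks attractive because it causes little fragmentation. Yet a molecule contributes to an image only if it leaves the surface and carries a charge. Large Ar/CO2 clusters operate near the energy per mass at which yields decline, and they lack the help with ionisation that water provides. In this kind of scan, C60 produces a stronger, sharper cholesterol image despite breaking more molecules, while Ar/CO2 may leave grey matter nearly dark.

C60 is nevertheless an uncertain first choice. It can be the brightest beam on one setup and scarcely register grey matter on another. Beam energy might be responsible, but this has not been tested.

Her first step is to size the clusters:

n = beam energy / (target energy per mass × mean constituent mass).

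For positive ions, water at 0.20 eV/u and 18 u requires roughly 20,000 molecules. Ar/CO2 at 0.35 eV/u requires roughly 5,000 constituents.

Next she should sacrifice a spare section, since these rankings come from a narrow base of evidence. With each beam at the same dose, she measures about five untouched areas of cortex and five of corpus callosum. She divides counts by dose times area and averages within each region. A pure cholesterol film is no shortcut, because water's advantage over C60 there may disappear in tissue.

She then checks that cholesterol is visible everywhere and compares the corpus callosum-to-cortex ratio with concentrations measured independently in rats of the same age. Where relative abundance matters, water remains preferable because it appears less vulnerable to matrix effects.

Other measurements need their own decision. For the negative ion at m/z 385.35, she should use water at about 0.35 eV/u. For depth profiling, where damage builds up, she cannot assume that C60 still beats Ar/CO2.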